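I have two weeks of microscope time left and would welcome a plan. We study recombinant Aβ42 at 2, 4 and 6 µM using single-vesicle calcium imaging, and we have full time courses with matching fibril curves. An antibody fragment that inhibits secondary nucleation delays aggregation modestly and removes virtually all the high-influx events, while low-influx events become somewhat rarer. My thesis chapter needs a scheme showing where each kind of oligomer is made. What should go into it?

An influx assay counts only active oligomers, so a neutralised oligomer looks just like one that never formed. Near-total suppression alongside a modest delay therefore raises suspicion of neutralisation. The high-influx population could be primary, with the partly reduced population being the real secondary product. Leave both unassigned for now.

Start with your existing recordings. Fit the histograms of ions per event as H(n,t) = a(t)A(n) + b(t)B(n), using normalised references A and B from times when each population dominates. Plot the counts a and b against fibril mass at every concentration, and compare treatments at their own half-times. A substantial rise ahead of fibrils points to primary formation.

Spend the first week on reactions with about 2% seeds, checking that the lag largely disappears. Secondary products should dominate, while primary ones become scarce.

In the second week, try a chemically unrelated secondary-nucleation inhibitor, which should spare a primary population. Then add your fragment to preformed aggregates containing both populations. Selective loss there shows action after formation, though it does not prove binding or disassembly.

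Draw a pathway only where these tests agree.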